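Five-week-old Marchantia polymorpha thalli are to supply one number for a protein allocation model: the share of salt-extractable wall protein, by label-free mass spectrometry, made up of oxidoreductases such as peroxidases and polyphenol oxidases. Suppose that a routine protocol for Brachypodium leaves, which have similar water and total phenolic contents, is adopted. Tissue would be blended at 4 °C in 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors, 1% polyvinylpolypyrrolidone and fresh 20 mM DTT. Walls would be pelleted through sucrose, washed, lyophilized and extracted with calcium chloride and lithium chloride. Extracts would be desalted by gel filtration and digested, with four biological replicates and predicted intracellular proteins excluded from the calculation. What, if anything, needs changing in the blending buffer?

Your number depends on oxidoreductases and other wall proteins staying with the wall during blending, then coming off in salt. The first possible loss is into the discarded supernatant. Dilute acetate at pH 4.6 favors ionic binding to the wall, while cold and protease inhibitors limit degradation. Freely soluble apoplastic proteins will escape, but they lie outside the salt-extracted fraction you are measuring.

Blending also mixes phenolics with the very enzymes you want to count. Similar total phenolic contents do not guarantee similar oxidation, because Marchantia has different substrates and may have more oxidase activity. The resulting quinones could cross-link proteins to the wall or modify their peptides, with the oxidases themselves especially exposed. Neither salt nor gel filtration would reverse those bonds, so I need to know whether anything in the blender stops them forming quickly enough. Cold only slows the enzymes, and polyvinylpolypyrrolidone removes only the phenolics that reach its surface. The DTT looks generous, but the same acidity that keeps your proteins on the wall leaves it almost entirely protonated and sluggish. Of your 20 mM, less than a micromolar is reactive thiolate at a time.

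Evidently that suffices for Brachypodium, and nothing in the stated composition could tell you whether it suffices here. Only experiments on Marchantia can supply the answer, which on the limited evidence so far is that thalli of this age usually give very dark extracts even with DTT. Including TCEP, which keeps its reducing power at low pH, largely prevents the darkening. That is good reason to use it, although a paler extract does not prove that every oxidoreductase has been recovered.

I would add 10 mM TCEP to the existing recipe before the tissue goes in, then titrate the weak acetate buffer back to pH 4.6. Try it on a little spare thallus beside the original recipe, looking for light brown instead of near black, and use the supplemented buffer for all four replicates.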